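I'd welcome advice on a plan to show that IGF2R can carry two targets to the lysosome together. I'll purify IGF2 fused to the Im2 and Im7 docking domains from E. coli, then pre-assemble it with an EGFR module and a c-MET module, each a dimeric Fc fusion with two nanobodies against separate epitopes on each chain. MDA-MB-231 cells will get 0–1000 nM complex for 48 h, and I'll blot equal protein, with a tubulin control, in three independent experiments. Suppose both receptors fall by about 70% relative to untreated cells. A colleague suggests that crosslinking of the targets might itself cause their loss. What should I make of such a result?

Let's draw what reaches the cell. Each Fc module carries four nanobodies against two epitopes, so it can bridge receptors, and each receptor can then bind a second module. We have the ingredients for a surface lattice before IGF2 does anything.

Could that account for 70% loss? Clustering through separate epitopes is a well-established way to drive both EGFR and c-MET into lysosomes and suppress their recycling. With four binding sites per module, concentrations up to 1000 nM and 48 hours, it could plausibly produce much or all of the effect. Untreated cells lack both clustering and IGF2R engagement, so our comparison can't separate them. Lysosomal inhibitors won't help either, because both routes end there.

We also need to examine "together". Two bands can fade because separate complexes remove each receptor independently, and the blot would look identical.

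So your colleague is right: we could say that the complex lowers both receptors, but we couldn't credit IGF2R. Let's run the same dose series with each module alone and with a matched assembly lacking IGF2, or carrying a variant that cannot bind IGF2R, then test the full complex in IGF2R-knockout cells. We should expect substantial loss even in those controls, and add earlier times, when faster removal may be easier to see. Only the extra loss that needs both IGF2 and IGF2R belongs to our mechanism. If clustering dominates, we switch to monovalent, single-epitope binders. To claim joint transport, we also need evidence that both targets occupy one complex during uptake.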